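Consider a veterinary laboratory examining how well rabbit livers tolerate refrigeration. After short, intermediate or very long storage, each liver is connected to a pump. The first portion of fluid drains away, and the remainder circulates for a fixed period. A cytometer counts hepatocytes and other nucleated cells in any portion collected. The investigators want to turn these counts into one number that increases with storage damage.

Let h(t) be the release rate of intact hepatocytes and n(t) that of all intact nucleated cells. Ignoring losses in the circuit, fluid accumulated between times a and b has the hepatocyte percentage

S(a, b) = 100 × ∫ h(t) dt / ∫ n(t) dt,

with both integrals running from a to b.

For a brief opening collection, this approaches 100 × h(0) / n(0). It tracks damage only if worse livers shed proportionally more hepatocytes immediately. Yet lysed cells and cells still attached contribute nothing, and after severe injury intact hepatocytes emerge mainly later. The opening value can thus fall severalfold as injury goes from moderate to severe.

To include that later release, let a and b span the whole recirculation. The reservoir performs the integration physically. Mix it at the end, sample before rinsing, and divide hepatocytes by all nucleated cells. Since S depends on the interval, standardize duration as well as pressure limits. Since its denominator varies, also report counts.

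This release pattern rests on limited rat evidence. For rabbits, test opening, accumulated and final rinse samples, and keep one that correctly orders fresh, moderately injured and severely injured groups.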